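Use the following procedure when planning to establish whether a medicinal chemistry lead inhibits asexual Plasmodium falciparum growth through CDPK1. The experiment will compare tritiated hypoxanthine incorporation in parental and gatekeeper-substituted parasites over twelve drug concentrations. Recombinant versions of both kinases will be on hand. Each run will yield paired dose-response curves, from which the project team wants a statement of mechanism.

1. Determine the lead's IC50 against both recombinant kinases. A direct comparison is valid here and establishes enzyme resistance.
2. Measure drug-free phosphorylation of a separate substrate, normalized to enzyme amount. This is the essential step. Resistant CDPK1 can have about half the normal activity in parasites that grow well and are equally or slightly more drug-sensitive, so reading absent resistance as off-target action ignores a second change. Do not substitute autophosphorylation, which can remain when substrate phosphorylation has almost vanished.
3. Run the parent with two clones from independent transfections. Disagreement between them warns of a clonal difference.
4. Include an unrelated drug, such as atovaquone. A matching shift warns of altered sensitivity in general.
5. Measure CDPK1 inhibition in treated parasites of each genotype. Purified protein cannot show what a dose achieves inside cells.
6. Calculate d = ln(mutant EC50/parental EC50) for each clone in each independent run. Report exp(mean d), with limits exp(mean d ± t × s/√n), where s is the standard deviation of d, n is the number of runs and t is the two-sided 95% value for n − 1 degrees of freedom. Plan enough runs to distinguish a 1.5-fold shift from none, since extra sensitivity is about that small.
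7. If the mutant is weakened and resistance is absent, assay the lead against PKG, which may compensate for CDPK1. To explore the shift, consider adding growth curves for a selective PKG inhibitor and for a second CDPK1 inhibitor that spares PKG and that the mutant enzyme resists. Extra sensitivity only to compounds that hit PKG suggests increased dependence on it.
8. Write the statement. For strong, specific resistance to the lead, report action through CDPK1. For resistance only to the second CDPK1 inhibitor, report that the allele works and the lead probably hits something else as well. For resistance to neither, name off-target action as a leading explanation and schedule target identification.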